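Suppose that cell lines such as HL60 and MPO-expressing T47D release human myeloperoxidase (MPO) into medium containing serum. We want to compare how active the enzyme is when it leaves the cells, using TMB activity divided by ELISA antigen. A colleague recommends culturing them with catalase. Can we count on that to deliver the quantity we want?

Let a culture secrete an amount M of enzyme with specific activity s. Hydrogen peroxide in the medium irreversibly inactivates some, leaving a fraction f working. Measured activity is then s × f × M. The ELISA includes inactive protein and returns M, so:

Activity / antigen = s × f.

Serum does not keep f at one, and f differs between lines. Ranking the ratios can therefore reverse the true order of s. Recovering s requires holding f near one from the moment of secretion, since nothing added at harvest restores it.

For these lines, then, the answer is yes: sufficient catalase during culture removes nearly all the loss. Include it for 48 hours, replacing the supplemented medium daily, and add 50 nM at collection. Because the necessary concentration is not pinned down, begin at 0.5 µM.

Catalase also destroys the assay's peroxide, so immunocapture MPO and wash before adding TMB. Determine M in separate wells and calibrate both measurements with purified MPO. If the ratio stays far below the standard's, raise the dose.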